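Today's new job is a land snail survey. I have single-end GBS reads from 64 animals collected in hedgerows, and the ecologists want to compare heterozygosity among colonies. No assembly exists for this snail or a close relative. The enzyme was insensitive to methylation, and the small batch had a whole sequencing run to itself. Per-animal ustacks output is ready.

These reads pile up at restriction sites, and deeper piles carry more erroneous copies. That might explain why cstacks can quietly lose most shared tags in deep data, though the mechanism is unproven.

My plan is to put all the consensuses, uniquely labelled by snail, into a FASTQ with fixed high qualities. Each is a whole locus, so I'll recluster using `ustacks -m 1 -M 2 -N 4` and keep tags seen in 32 or more animals.

Next I'll self-compare those with blastn and retain one per group at 98% identity or higher. This matters greatly here, since a heterozygote whose alleles become separate references looks homozygous twice. Given our enzyme, I also need a repeat screen. Only then will I align with Bowtie 2 and call with GATK at a minimum of about eight reads.

I'm borrowing from limited experience with plants and older software. I'll check that nearly all shared cstacks tags reappear, and that subsampled data give a rising, then level, tag count as reads increase.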